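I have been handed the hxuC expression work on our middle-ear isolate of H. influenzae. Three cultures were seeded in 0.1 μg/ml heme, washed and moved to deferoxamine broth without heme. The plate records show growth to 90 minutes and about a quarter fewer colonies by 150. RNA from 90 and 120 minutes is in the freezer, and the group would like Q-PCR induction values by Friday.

I am tempted to use just the 90-minute tubes, but the later drop makes them suspect too. Heme reserves probably run low while cells still form colonies, so RNA can be too erratic for Q-PCR even at peak counts. I will reseed with 2 μg/ml heme alongside 0.1 and plate every half hour to 180 minutes. Then I will compare total RNA and hxuC yields among independent cultures at both harvest times. Friday's numbers must wait until I have a seed condition that sustains viability and gives reproducible induction.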